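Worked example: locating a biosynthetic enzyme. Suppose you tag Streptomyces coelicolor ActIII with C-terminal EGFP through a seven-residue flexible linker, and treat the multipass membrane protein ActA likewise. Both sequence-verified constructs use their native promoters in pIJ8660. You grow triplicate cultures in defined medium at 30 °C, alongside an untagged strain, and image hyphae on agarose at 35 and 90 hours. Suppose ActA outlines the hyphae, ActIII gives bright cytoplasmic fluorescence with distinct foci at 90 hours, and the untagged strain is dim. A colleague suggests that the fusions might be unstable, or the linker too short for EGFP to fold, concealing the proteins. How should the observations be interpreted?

Green fluorescence from EGFP requires a protein that has been translated, has folded and has matured its chromophore. If the linker prevented folding, or the fusions were destroyed rapidly, both tagged strains would resemble the dim untagged strain. Instead, both give clear signals. EGFP folds as an independent domain, and seven flexible residues are an ordinary spacer. Some molecules could still be dark or degraded, but that would reduce the brightness without erasing the observed patterns.

Hyphal autofluorescence could also supply green light, particularly in old cultures. To account for these images, it would have to approach the brightness of the tagged strains and adopt a different distribution with each construct. The untagged strain, grown and imaged alongside them, shows that it is too weak.

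A subtler form of instability is cleavage that releases intact EGFP, since the microscope detects the tag whether or not it remains attached. Extensive cleavage would give an even cytoplasmic glow. The ActA outline shows that much of its tag remains anchored, and free EGFP would not readily explain the distinct ActIII foci. Some contribution to the diffuse ActIII signal remains possible, and an anti-GFP immunoblot would measure it if the diffuse fraction needed quantifying. However, ActIII is a soluble ketoreductase, so a cytoplasmic signal is expected without any cleavage.

The observations should therefore be taken at face value, and the colleague's suggestion that the proteins are concealed does not hold. Both fusions are expressed and fluorescent. ActA lies at the hyphal periphery, consistent with membrane insertion, while tagged ActIII is cytoplasmic with local concentrations at 90 hours. Whether those foci are working biosynthetic assemblies is a separate question that the images do not settle, but nothing here calls for redesigning the linker.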